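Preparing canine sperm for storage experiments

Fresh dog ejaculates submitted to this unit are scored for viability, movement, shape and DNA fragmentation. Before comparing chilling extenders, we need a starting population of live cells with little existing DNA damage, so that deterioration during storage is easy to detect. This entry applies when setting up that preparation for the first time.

1. Spin semen over single 20–60% iodixanol layers, because canine densities need calibrating. Use the lowest concentration where passage plateaus as the cushion.
2. Find lighter concentrations bracketing healthy sperm, since cushions also retain dead and fragmented cells. In stallions, 40% holds both populations, whereas 30% (1.163 g/ml) separates them.
3. Load semen at the separating density, initially 30% between 40% and 20%, so damaged cells sink away.
4. Centrifuge at 1,000 × g for 20 minutes and save the upper interface (20%/30%), where healthy cells should stop.
5. Assay every band against the input, because the supporting evidence is limited and equine.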